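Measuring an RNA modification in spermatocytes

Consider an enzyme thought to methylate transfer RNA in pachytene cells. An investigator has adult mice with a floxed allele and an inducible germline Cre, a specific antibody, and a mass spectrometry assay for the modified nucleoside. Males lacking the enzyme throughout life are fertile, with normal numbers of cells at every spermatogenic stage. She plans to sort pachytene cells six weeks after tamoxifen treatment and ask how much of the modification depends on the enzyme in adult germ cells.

Collect at six weeks as planned. This interval allows both the enzyme and previously modified RNA to be lost through turnover and spermatogonial divisions. Transfer RNA is long-lived, so a sample taken just after dosing could retain the modification even after the enzyme had gone.

A long interval becomes misleading when the deleted gene is needed for spermatocytes to survive or be replenished. Protein-negative cells then appear within days and soon vanish, leaving a population dominated by cells that escaped recombination. Such genes call for closely spaced early samples and collection before cell numbers collapse. Here, males without the enzyme have a full complement of germ cells. Deficient cells develop and survive, so waiting should not enrich for escapers, and the conventional design applies.

First, give the same tamoxifen course to experimental males and to floxed littermates lacking Cre. House them under the same conditions and collect both groups together.

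Second, fix part of one testis from each animal for routine histology and staining for the enzyme and SYCP3. Record the fraction of pachytene cells that are negative. This is standard for any inducible allele, since recombination differs among mice.

Third, dissociate the remaining tissue and sort pachytene cells with identical gates. Check purity on a stained aliquot, because somatic cells retain the gene and contribute modified RNA.

Fourth, purify transfer RNA, digest it to nucleosides, and measure the modified nucleoside against a calibration curve. Normalize to an unmodified nucleoside to correct for input, and process both genotypes in the same batch.

Finally, calculate the fractional reduction as one minus the ratio of the mutant mean to the control mean, treating each mouse as one replicate. Interpret it alongside the staining. Residual modification roughly proportional to the share of enzyme-positive cells is consistent with incomplete deletion, whereas a substantial excess in a pure sample suggests another source of the modification.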